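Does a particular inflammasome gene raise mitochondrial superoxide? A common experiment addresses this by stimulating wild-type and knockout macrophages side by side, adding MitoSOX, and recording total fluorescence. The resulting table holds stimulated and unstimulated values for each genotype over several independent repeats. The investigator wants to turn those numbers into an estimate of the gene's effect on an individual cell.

Follow a cell through the experiment. Inflammasome activation opens gasdermin D pores, mitochondrial oxidants may rise, and the membrane eventually ruptures. From then on the cell contributes little to a washed well. A well's fold change is thus roughly the per-cell fold change multiplied by the fraction remaining.

Taking logarithms and subtracting knockout from wild type gives D = B + L. Here D is the observed difference, B the per-cell difference, and L the log ratio of retained fractions. When the knockout resists pyroptosis, L is negative and can cancel B. More replicates will not remove this bias.

Glycine interrupts the sequence between pore opening and rupture, moving L toward zero while preserving the pore activity behind B. Early sampling, by contrast, may come before B develops, and viability gating removes the cells with pores. The procedure follows from these terms.

**Remove L.** Run unstimulated and stimulated wells of each genotype with and without 5 mM glycine, supplied an hour ahead of the stimulus and in every subsequent medium, stain, wash and reading buffer.

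**Show that it is gone.** Before staining, measure released lactate dehydrogenase as a percentage, 100 × (sample − unstimulated)/(fully lysed − unstimulated). Protected wild type must approach the knockout. Try six hours first, then cut the duration or dose if necessary. Pore-permeant dyes such as SYTOX cannot demonstrate protection. Compare cell counts, because apoptosis and detachment also enter L and glycine fixes neither.

**Measure the difference.** Apply 2 µM MitoSOX for 30 minutes at 37°C, wash gently, and read at 510/580 nm in imaging buffer. Calculate blank-corrected fold changes over the corresponding genotype and glycine baseline. Across repeats, the two-way ANOVA interaction tests whether glycine shifts the genotype gap. An emerging wild-type lead supports positive B, while continued equality suggests B is small at that time.

**Check what B represents.** Glycine should not alter resting fluorescence, and 20 µM MitoTEMPO given an hour beforehand should blunt the response. Look for misleading nuclear fluorescence by microscopy. B includes both direct mitochondrial injury and the indirect effects of surface pores. This approach has had little testing, so recheck protection whenever the stimulus changes.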